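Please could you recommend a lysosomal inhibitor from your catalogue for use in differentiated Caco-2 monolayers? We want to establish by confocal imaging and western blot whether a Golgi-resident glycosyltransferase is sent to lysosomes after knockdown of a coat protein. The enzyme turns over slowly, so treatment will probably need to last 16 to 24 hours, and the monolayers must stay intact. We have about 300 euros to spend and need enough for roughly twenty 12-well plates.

I'd recommend leupeptin at 100 µM, since it is gentle over 24 hours and leaves Golgi pH alone. I have no catalogue or live prices, so please confirm costs with a supplier.

- Buy 25 mg, which should fit your budget and covers 240 wells at up to 2 ml each. Dissolve it in water and freeze aliquots.
- It enters cells slowly, so dose both sides of any filter inserts.
- If protection is weak, add E64d and pepstatin A at 10 µM each, keeping DMSO at or below 0.2%.

Keep bafilomycin A1 at 100 nM for a short confirmatory experiment. Overnight exposure can disturb the barrier and may hold the enzyme in the Golgi, hiding lysosomal delivery.

Pilot one plate first, checking TEER or ZO-1 for integrity, LC3-II for inhibition, and LAMP1 for colocalisation. If staining is negative, blot isolated lysosomes for the enzyme and its fragments, with and without leupeptin, since digestion can destroy the epitope.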